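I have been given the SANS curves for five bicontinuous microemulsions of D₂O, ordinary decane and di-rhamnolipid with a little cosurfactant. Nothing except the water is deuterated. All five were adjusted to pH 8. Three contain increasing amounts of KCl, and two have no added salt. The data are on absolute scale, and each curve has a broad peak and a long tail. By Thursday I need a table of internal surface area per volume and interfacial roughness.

Hydrated sugar headgroups probably form their own scattering level between oil and D₂O, adding high-q intensity. The explanation is untested, but fitting I = Kq⁻⁴exp(−q²t²) can give too little roughness t and too much area while looking fine. My salt-free samples worry me most, because they may have no Porod region, and their areas could come out half as large again as geometry suggests.

I'll get the period d and correlation length ξ from a separate Teubner–Strey peak fit. After subtracting an independently fixed background, I'll fit K and t provisionally and plot q⁴exp(q²t²)I against q. If a shoulder survives reasonable changes in background and t, I'll withhold t and S/V. Trimming the window would only hide it.

Where there is a plateau, I'll calculate S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and φ the oil fraction of oil plus water. Then (d/2)(S/V)/[φ(1−φ)] should be about 6–7, and higher values suggest inflation. Those rows get labelled "apparent". The salted areas cannot fill my gaps, but every row can have d and ξ.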